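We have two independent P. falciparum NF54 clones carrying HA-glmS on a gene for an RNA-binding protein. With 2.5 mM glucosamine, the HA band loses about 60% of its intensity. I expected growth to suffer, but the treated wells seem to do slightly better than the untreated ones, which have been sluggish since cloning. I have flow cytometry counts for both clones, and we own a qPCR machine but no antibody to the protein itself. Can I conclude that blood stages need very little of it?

You cannot conclude that yet. The cassette itself may have raised expression, and sluggish growth that improves with glucosamine fits relief of overexpression. Evidence on how often insertion shifts expression, and in which direction, is thin, so test your locus against unedited NF54.

Culture NF54 and both clones with and without glucosamine, using three or more biological replicates. Count parasites for at least three cycles. Harvest RNA by developmental stage, because the slow clones may lag.

NF54 has no HA, so use RT-qPCR within the unchanged coding sequence, correcting for primer efficiency and normalising to a stable reference gene. State that RNA is a proxy for protein, and confirm that glucosamine leaves NF54 expression and growth alone.

Divide untreated clone by untreated NF54 to get the baseline. Multiply that by the clone's treated-to-untreated ratio to get the residual relative to wild type, and report all three with intervals.

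A baseline near one validates your original comparison. A baseline of two with a 60% drop leaves 80% of normal, and you would need deeper depletion or conditional deletion to answer your question.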